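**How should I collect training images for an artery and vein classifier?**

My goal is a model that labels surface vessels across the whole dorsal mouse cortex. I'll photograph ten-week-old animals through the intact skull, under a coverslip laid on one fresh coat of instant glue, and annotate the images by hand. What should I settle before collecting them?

**Best answer:** Settle the adhesive. A single coat of cyanoacrylate covered wet leaves permanent blind areas, which you would mislabel as vessel-free. With NOA61 you get fewer such areas and more vessels to annotate.

Lay the glass on NOA61 over clean, dry bone. Remove bubbles under magnification first, because curing preserves them, then shield the eyes and give two to five minutes of 310–330 nm light.

Why it helps is unresolved, and findings are mixed across labs, so compare a few cadaver windows against your glue. Make NOA61 your default for the dataset.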